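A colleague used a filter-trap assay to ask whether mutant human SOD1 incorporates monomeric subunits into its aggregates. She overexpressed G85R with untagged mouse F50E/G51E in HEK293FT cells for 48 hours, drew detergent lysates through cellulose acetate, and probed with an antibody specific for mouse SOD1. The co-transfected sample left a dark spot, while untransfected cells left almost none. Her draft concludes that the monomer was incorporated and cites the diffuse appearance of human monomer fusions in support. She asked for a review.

The draft credits G85R with material that the monomer may have deposited unaided. Although F50E/G51E folds almost normally when purified, its untagged mouse and human forms become about as detergent-insoluble as A4V after 48 hours of overexpression in these cells. A filter, like a centrifuge, cannot tell why material is insoluble, and untransfected cells do not control for this. Pelleting does not guarantee filter retention, so she must measure the background on her own membrane.

The images do not help. Human monomer fusions look soluble even though the untagged protein pellets. I recommend these steps.

1. Express the mouse monomer without G85R, keeping the construct, cells, expression level, harvest time and detergent unchanged. This control matters most. Filter it beside wild-type and A4V standards, using an antibody that recognizes both species. Also spin an aliquot of each lysate and calculate pellet signal divided by supernatant signal.

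2. Keep the present readout only if the monomer alone behaves much like wild type. Lower expression and different substitutions are worth trying, although neither is an established solution. Retest dimerization for any new variant.

3. If background remains high, compare samples with and without G85R at both 24 and 48 hours. Avoid subtracting a fixed blank, since co-expression can change both proteins' insolubility over time. Differences establish influence without proving mixed aggregates.

4. Test association using fluorescent fusions. Apply 0.1% saponin for 30 minutes before fixation and look for partner remaining in mutant inclusions. Human monomer gives a low background here, whereas mouse monomer forms its own inclusions. Conclusions will apply to the version tested.

5. Express each fusion alone and exchange the tags. Avoid dimerizing TurboRFP, which can drive even wild-type SOD1 into inclusions. Call any tag-dependent outcome inconclusive.

For now, her spot shows only that the monomer is retained after transient co-expression.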